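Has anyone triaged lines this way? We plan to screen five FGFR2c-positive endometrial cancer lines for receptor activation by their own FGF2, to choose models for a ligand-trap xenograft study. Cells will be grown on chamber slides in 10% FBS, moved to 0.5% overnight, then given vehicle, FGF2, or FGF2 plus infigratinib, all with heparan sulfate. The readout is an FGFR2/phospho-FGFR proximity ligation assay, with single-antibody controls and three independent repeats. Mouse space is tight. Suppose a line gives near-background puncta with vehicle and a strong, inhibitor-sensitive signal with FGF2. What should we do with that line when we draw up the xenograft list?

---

A strong, inhibitor-sensitive response to FGF2 would show that the receptor is functional and the assay can detect it. Single-antibody controls and three repeats make spurious puncta or a bad slide unlikely, and heparan sulfate in every arm removes a missing cofactor as the explanation. The tempting conclusion is that the line responds to FGF2 but has no autocrine loop, and should be dropped.

That depends on whether the vehicle wells let the cells supply their own ligand. FGF2 has no signal peptide. It leaves by direct passage across the plasma membrane or from damaged cells, and its production and release depend on the state of the culture. A night in 0.5% serum could turn down that supply, while changing the medium discards whatever soluble ligand had accumulated. Some FGF2 stays bound to the cell surface, so a strong loop might survive, but I wouldn't assume every loop would. Added FGF2 bypasses all of this, so your positive control cannot reveal the problem.

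The step meant to lower background could therefore suppress the activity you are screening for, though results on this differ between labs. A line with a working loop during normal growth could give exactly your pattern, as could a line with none. A dense tumor, with retained ligand and dying cells, may differ further from a starved slide. Looking in full serum raises the possibility of activation by serum itself, but FBS generally supplies little FGF2, and knocking down the cells' own ligand would separate the two.

I would keep that line as undecided, since I think a false negative is a real risk, though not a certainty. Before assigning mice, repeat the assay on unstarved cells in their conditioned 10% FBS medium, with and without FGF2 knockdown. List it if puncta appear and fall with knockdown, and move it down the list if it stays quiet.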